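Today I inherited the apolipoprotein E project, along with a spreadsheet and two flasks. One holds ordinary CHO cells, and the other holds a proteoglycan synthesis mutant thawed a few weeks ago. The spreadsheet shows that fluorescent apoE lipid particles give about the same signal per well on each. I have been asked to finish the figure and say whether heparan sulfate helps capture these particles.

I should stain both flasks for heparan sulfate with 10E4, alongside a fresh binding assay, before writing any caption. A few weeks can suffice for producing cells to overrun a mutant culture, and well averages would then match even if capture depended on heparan sulfate. I cannot guess the odds, so I need live-cell flow histograms with secondary-only controls. If the mutant shows positives, I will seed 0.5–1 cell per well, identify negative and positive clones, and compare particle binding on those. The spreadsheet alone cannot answer the question.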